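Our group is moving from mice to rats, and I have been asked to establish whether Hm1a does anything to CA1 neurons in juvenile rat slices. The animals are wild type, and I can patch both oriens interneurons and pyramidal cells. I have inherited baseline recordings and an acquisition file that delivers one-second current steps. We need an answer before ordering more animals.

The inherited protocol could give me a false negative, since prolonged somatic injection probably sidesteps dendritic boosting of inputs. I will instead shock the Schaffer collaterals so that each cell fires about half the time, then add 50 nM Hm1a and count successes at that same setting. Small boosts should tip failures over threshold.

Even without blocking inhibition, I expect more successes in pyramidal cells as well as interneurons. That prediction comes from mice, so I will check it against rat slices given vehicle for equally long.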